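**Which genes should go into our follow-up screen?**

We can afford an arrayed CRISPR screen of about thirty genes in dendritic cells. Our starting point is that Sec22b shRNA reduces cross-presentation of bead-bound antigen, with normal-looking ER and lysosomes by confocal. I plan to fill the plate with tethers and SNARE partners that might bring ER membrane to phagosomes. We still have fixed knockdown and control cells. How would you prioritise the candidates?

**Best answer**

Before ordering guides, co-stain those cells for Sec22b, insulin-regulated aminopeptidase (IRAP) and syntaxin 6, and plot both markers' mean intensities against Sec22b cell by cell. Use unsaturated stacks of ten or more planes, matched settings and LAMP1 as a stable control. Compare syntaxin 6 intensity outside and inside a GM130 Golgi mask to recognise redistribution.

Your shortlist assumes that ER delivery explains the phenotype. However, Sec22b shRNA can nearly erase IRAP/syntaxin 6 storage endosomes without disturbing your stains. IRAP deficiency alone speeds phagosome maturation and weakens cross-presentation, so you might screen the wrong pathway.

If both markers hold steady, keep your plan. If they fall with Sec22b, measure maturation (LAMP1, Rab7 and remaining antigen) and ER delivery (calnexin) on isolated phagosomes before dividing up the plate, and reserve wells for IRAP and syntaxin 6.

This loss is known from just one possibly off-target hairpin, and its contribution to the defect is unproven. Check that hairpin-resistant Sec22b restores endosomes and presentation before spending the budget.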